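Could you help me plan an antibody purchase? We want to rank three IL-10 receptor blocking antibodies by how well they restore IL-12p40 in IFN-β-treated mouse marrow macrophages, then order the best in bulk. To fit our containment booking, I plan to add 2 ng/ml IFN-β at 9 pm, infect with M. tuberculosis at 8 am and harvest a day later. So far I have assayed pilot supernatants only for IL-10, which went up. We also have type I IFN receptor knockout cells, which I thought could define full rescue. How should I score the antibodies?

Move the IFN-β addition to the time of infection first. With your eleven-hour lead, there may be no suppression to rescue. IFN-β near infection lowers IL-12p40 and TNF-α, but given 8–12 h earlier it raises them. IL-10 goes up in both cases, so your pilot cannot tell you which response you have.

1. Check the direction in your cells, since evidence for the reversal is limited. Add IFN-β 12, 8, 4, 2 and 0 h beforehand, infect everything together and harvest at 24 h. Keep any washout consistent so that early exposure is not confounded with continued exposure.

2. Measure IL-12p40, TNF-α, IL-10 and IL-1β, and divide each by its matched infection-only value. Expect a p40 ratio of roughly one third at 0 h and above one at 8–12 h. IL-1β suppression should fade at the longest lead without reversing. Accept a p40 reversal only if that same run shows suppression at 0 h.

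3. Compare the antibodies using simultaneous addition. Give each antibody and its isotype control infected wells with and without IFN-β, at matched antibody concentrations.

4. For each, calculate R = p40 with IFN-β ÷ p40 without IFN-β. Blocking IL-10 signaling raises the baseline, so raw concentrations would exaggerate rescue.

5. Rank the antibodies by how far they move R from the isotype value toward one, using independent cell preparations. Even a good blocker may fall short of one, because some suppression is independent of IL-10.

6. Leave the knockouts out of the score. Without added IFN-γ, they make less p40, TNF-α and IL-10 and more IL-1β than normal cells, so they cannot define full rescue.

7. Record the winner as restoring p40 on this schedule. Bioactive IL-12p70 needs its own assay and is likely to be scarce without IFN-γ. If you later return to overnight treatment, test IL-10 dependence again there.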